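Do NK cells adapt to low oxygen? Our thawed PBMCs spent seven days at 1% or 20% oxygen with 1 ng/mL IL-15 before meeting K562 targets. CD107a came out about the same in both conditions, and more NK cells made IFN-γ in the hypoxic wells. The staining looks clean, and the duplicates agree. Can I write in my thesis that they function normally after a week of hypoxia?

This pattern probably arises because normoxic NK cells divide and lose cytokine output, while hypoxic cells barely divide. A falling control can reverse the IFN-γ difference without any recovery, although it explains the equal CD107a less well.

Repeat with whole PBMCs on day 3, when both responses should be suppressed, and plot each arm separately. The explanation is tentative, so add a division dye before seeding and see whether the day 7 gap shrinks within matched generations. Measure target death before claiming normal function, because killing stays impaired despite normal degranulation.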